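A total comes out too small whenever the procedure for gathering a sample excludes a place where the target collects.

Hospital statistics offer an example. Many heart attack deaths occur soon after arrival. Where emergency department deaths are billed as outpatient visits, inpatient files omit them, and a country's mortality looks lower even though every recorded case is correct.

Cultures of the adrenal tumour pheochromocytoma offer another. Cells seeded in a dome of gel crawl beyond its edge and grow into organoids there. Someone photographing only the dome could score a productive well as empty. The mechanisms are unrelated, but both counts are made accurately inside the wrong boundary.

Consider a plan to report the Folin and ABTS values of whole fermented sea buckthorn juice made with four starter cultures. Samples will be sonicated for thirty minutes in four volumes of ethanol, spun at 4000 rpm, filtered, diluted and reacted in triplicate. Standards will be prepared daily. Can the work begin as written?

The claim concerns the whole material, but only one fraction is tested, so any activity in the other is silently scored as zero. The pellet and filter residue lie outside the boundary, like the early deaths and the migrating cells. They probably retain compounds that sonication fails to free. Expect Folin values about a fifth to a third low, and ABTS values about a fifth low, although the evidence is narrow. Variable losses could be mistaken for differences between starters.

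Simply widening the boundary is insufficient here, since particles in the cuvette scatter light. The plan should instead postpone clarification until the reaction is over. Omit the spin, resuspend before diluting, and react the cloudy aliquot. Then filter through 0.22 μm Nylon 66 and read promptly, handling standards and blanks identically. Before starting, compare filtered and unfiltered reacted standards, because ABTS dye retained by the membrane would mimic antioxidant activity.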